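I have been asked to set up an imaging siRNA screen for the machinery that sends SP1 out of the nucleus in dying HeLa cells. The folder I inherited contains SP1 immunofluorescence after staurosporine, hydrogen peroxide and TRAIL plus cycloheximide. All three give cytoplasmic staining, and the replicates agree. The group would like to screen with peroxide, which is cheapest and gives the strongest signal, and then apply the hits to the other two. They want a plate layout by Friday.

Before laying out plates, I need to know whether peroxide moves SP1 selectively. If it releases nuclear proteins indiscriminately, my hits may just be genes that change how fast cells deteriorate. Agreement among replicates is no help, since indiscriminate release is reproducible too.

I will stain for SP3, a nuclear paralog whose long form is similar in size, under each of the three treatments. Cells, labeling and timing must match, with samples taken before rupture. For both proteins I will calculate C/(C+N) from background-subtracted, integrated cytoplasmic and nuclear intensities, judge the shifts against scatter among untreated replicates, and confirm by fractionation.

A treatment qualifies for the screen if SP1 moves while SP3 stays. If both move, the readout is not specific to SP1, however bright it is. Should I suspect that the paralogs share regulation, I will substitute an unrelated soluble nuclear protein.

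Each treatment has to qualify separately, and hits from one will need retesting under the others. On Friday I will send the layout for this pilot.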